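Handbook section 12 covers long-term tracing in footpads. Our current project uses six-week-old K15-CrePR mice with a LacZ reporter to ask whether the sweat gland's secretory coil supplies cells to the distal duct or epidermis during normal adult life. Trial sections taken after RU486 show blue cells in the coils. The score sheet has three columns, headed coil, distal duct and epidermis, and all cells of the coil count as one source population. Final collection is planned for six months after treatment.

Use the standard adult induction. Age at treatment becomes a concern when a project needs to attribute descendants specifically to luminal cells, because adult K15-CrePR induction also marks myoepithelial cells. Such projects call for dosing on postnatal days 5 through 9 and aging the mice afterward. Here the source is the whole coil, so labeled cells in either layer belong to the intended population.

1. Begin RU486 at about six weeks and treat for sixteen days at the approved adult dose. This schedule gives coil labeling that lasts beyond six months.
2. Give vehicle to age-matched mice in separate cages. These animals reveal drug-independent recombination, and separate housing prevents accidental exposure.
3. Collect baseline paws shortly after treatment. Results are mixed between labs, so check in your own sections that both coil layers are marked and that the distal duct and epidermis start out unmarked.
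4. Keep the remaining mice for six months without further RU486. Additional doses could label new cells and obscure where they came from.
5. Process endpoint and vehicle paws together, using the baseline staining conditions. Otherwise, a difference in color development could pass for a change in labeling.
6. Score the three compartments separately for each mouse, following ducts through serial sections. A single section can miss a small labeled patch.
7. Compare each compartment with baseline and vehicle. Count label outside the coil as evidence of a contribution only if starting label and leak cannot explain it. In undisturbed paws, expect the distal duct and epidermis to stay unmarked.

Report the conclusion for the labeled coil population as a whole. The design cannot identify which layer produced a given cell, and this project's question does not require that. The six-week-old cohort can start as scheduled.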